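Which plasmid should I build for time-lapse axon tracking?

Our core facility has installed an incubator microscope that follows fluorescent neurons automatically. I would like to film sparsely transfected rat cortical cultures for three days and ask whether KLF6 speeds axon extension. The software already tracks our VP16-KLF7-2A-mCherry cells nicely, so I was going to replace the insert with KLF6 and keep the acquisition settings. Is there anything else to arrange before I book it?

**Best answer:** Each growth curve arises from the software finding a fluorescent cell and measuring it frame after frame. A cell gets tracked whether or not its transcription factor is fully active. KLF6-2A-mCherry can give you trackable cells with only around a third of the expected extra growth, despite that layout suiting VP16-KLF7. Extra frames will not restore the missing activity.

Put the color on its own plasmid. Clone plain wildtype KLF6 under CMV, retaining the stop codon, and make the DNA mix 80% KLF6 plasmid and 20% EGFP plasmid. Control wells get the same amounts, with EBFP replacing KLF6. Track in green. The few cells receiving EGFP alone should cost you under a tenth of the effect.

Start with neurons from about postnatal day 7, compare culture averages across three or more litters, and stain after the last frame to verify raised KLF6.

Support for the 2A penalty is narrow. If you must use one plasmid, first check that final mean lengths give (linked − control)/(untagged − control) close to one.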